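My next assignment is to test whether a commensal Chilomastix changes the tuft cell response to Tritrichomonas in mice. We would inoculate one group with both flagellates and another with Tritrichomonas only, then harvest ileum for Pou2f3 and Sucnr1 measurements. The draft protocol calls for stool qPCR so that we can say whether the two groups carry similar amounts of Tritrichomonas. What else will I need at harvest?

A stool value counts DNA leaving the mouse, while a cecal value counts DNA inside the cecum. These can disagree. With Entamoeba muris given simultaneously to C57BL/6J mice, cecal Tritrichomonas and tuft transcripts fall together, but fecal copies don't.

With Chilomastix, I should anticipate that and check. I'll run Tritrichomonas 18S qPCR on paired cecal contents and stool, compare them, and plot each mouse's transcripts against both. Cecal succinate follows burden weakly and ileal qPCR often fails, so neither will do. Cecal contents go on the harvest sheet.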